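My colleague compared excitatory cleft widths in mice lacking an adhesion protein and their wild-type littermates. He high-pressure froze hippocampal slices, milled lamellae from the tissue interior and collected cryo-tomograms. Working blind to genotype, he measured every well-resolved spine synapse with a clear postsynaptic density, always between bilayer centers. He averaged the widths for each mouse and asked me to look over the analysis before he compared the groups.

The comparison can go ahead as planned. I considered whether the groups might contain different proportions of torn postsynaptic membranes. That is a concern with terminals isolated by homogenization, where an open patch may keep its density yet lie about 30% farther from the terminal than it would in a cell. Although the evidence is slim, it justifies using sealed terminals as a separate control in those preparations.

His synapses were frozen inside tissue and never went through isolation. A spine that runs out of a lamella was cut by milling after freezing, when its spacing was already fixed. There is therefore no population of isolated patches to separate out.

He should compare the mouse means, accounting for litter, and give the genotype difference with a confidence interval. Blinding and treating the animal as the replicate were both appropriate. His methods should state that he used bilayer centers, which give values about 4–5 nm larger than the gap between facing surfaces. That offset applies to both genotypes and cancels in the difference.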